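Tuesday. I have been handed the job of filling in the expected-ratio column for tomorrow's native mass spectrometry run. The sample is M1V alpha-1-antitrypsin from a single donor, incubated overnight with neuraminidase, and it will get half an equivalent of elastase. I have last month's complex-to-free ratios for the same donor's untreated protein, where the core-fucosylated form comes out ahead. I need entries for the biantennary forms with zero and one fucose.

I could copy last month's values, since neuraminidase spares fucose, but that would overpredict the fucosylated form's relative binding. Its advantage in M1V depends on sialic acid, probably because the fucose steers the glycan's tips. The digestion has changed how my protein behaves.

I will enter one shared expectation and take its value from digested material. To verify it, I will run digested and untreated aliquots at equal elastase doses, three times independently. The fucosylated ratio divided by the non-fucosylated ratio should be near one only after digestion. Another variant or protein would need checking afresh.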